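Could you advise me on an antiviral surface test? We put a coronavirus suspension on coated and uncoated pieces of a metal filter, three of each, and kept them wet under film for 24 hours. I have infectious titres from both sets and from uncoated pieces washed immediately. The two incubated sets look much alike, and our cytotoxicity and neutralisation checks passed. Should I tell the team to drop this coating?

Keep it for now, because the metal may be masking its effect. Bare stainless-steel filter can cut recoverable coronavirus OC43 by four to five log during a wet day, though other pairings need checking individually.

Repeat with three empty sterile plastic dishes, matching inoculum, film, time and recovery. Using mean log titres, baseline minus plastic gives natural decay, and plastic minus uncoated gives the metal's activity. If the metal is active, retest with 75 µL left uncovered until dry, about three hours. Credit the coating with uncoated minus coated only if uncoated stays near plastic.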